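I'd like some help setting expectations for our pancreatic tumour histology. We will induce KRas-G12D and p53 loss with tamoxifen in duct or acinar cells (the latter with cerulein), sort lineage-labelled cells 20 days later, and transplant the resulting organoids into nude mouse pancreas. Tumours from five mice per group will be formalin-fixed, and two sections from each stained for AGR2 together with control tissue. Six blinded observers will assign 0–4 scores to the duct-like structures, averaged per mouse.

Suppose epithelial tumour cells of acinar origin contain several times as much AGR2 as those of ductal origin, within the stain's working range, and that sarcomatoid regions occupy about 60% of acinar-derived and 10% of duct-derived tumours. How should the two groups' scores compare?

The sarcomatoid imbalance stands out, because cells that undergo epithelial-to-mesenchymal transition tend to lose AGR2. In a whole-section average, that would dilute the acinar-derived signal considerably, with only 40% of the tumour remaining epithelial against 90% in the duct-derived group. A threefold difference per epithelial cell would shrink to roughly 1.3-fold.

Your observers, however, are scoring only duct-like structures. These are the epithelial component, so the sarcomatoid regions do not enter the score. They simply leave less area to assess in acinar-derived tumours, and 40% of two sections should ordinarily provide plenty of glands.

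The acinar-derived tumours should therefore score clearly higher, since a several-fold difference within the stain's working range is readily visible. Expect moderate to strong staining in their duct-like structures and weaker staining in those of ductal origin. The 0–4 scale is ordinal, so the scores will not reproduce the fold difference in protein. Compare the per-mouse averages, with five values per group, using a rank-based test such as Mann–Whitney.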